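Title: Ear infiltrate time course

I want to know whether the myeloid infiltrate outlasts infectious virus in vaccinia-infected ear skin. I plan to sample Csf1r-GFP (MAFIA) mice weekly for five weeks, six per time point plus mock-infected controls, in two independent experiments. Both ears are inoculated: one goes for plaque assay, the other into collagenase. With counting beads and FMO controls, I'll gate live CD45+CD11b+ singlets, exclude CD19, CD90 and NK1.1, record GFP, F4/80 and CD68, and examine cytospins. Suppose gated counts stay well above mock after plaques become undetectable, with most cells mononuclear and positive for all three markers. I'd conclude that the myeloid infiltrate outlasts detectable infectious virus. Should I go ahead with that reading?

We are comparing two clocks, so let's look for anything that could lengthen the infiltrate or shorten the apparent infection. The MAFIA transgene carries an inducible Fas-based suicide switch alongside GFP, which could disturb the very cells we are counting. However, it needs a synthetic dimeriser, and none is being given. Inoculation itself wounds the ear and recruits myeloid cells, but the mock controls account for that.

Collagenase can trim surface markers and release cells unevenly from inflamed and normal skin. Marker loss would tend to lower our counts, and recovery differences are more likely to alter the size of a large excess than to create it. Beads give us absolute numbers, so the departure of other cells cannot masquerade as myeloid persistence. Autofluorescence could mimic some GFP signal, but our gate does not depend on GFP, and we have FMO controls. Neutrophils can express the reporter and eosinophils can carry F4/80, yet both are myeloid, and the cytospins independently check the mononuclear description. The exclusion markers remove the main CD11b-positive lymphocytes.

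On the virus side, the plaque assay uses a separate ear, so collagenase digestion cannot reduce its titre. Both ears were inoculated, making them reasonable partners across the time course. Homogenisation could expose virus to antibody in the tissue and hide a small residue, and viral DNA or antigen may linger too. Those possibilities would undermine a claim of complete clearance, but we are only claiming that infectious virus is no longer detectable. Likewise, we are not saying whether the cells persist through survival, recruitment or local division.

I would go ahead with the plan and the reading as worded. If counts stay well above mock after plaques disappear in both experiments, the risk that handling or the reporter produced that gap is low, and I would be fairly confident in the conclusion.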